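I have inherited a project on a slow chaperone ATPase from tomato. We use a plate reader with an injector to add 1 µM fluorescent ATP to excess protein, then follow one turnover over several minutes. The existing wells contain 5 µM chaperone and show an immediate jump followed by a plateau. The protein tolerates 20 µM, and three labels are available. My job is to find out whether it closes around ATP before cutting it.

What catches my eye is that the read lasts through cleavage, yet nobody knows whether 5 µM protein holds the labeled ADP. Any product that escapes loses its enhancement. If closure limits cleavage and release, that dimming shares its rate and could flatten the rise I want. A slow enzyme in a well is as vulnerable as a fast one in a stopped-flow.

The slow amplitude is approximately fD × ΔFD − fT × ΔFT, meaning occupancy times enhancement for the product, minus the same for the initial complex. Brightness and Km cannot give me fD, so I will proceed as follows.

1. I will obtain all three diphosphates and fit their binding rates to kobs = kon[diphosphate] + koff, borrowing a faster mixer if necessary. Intercepts are imprecise, so I will verify koff with an unlabeled ADP chase before taking Kd = koff/kon.

2. I will estimate fD ≈ [E]/([E] + Kd) after injection. A Kd of 5 µM would mean half retained now and 80% at 20 µM protein.

3. I will take the best-retained label, ideally with Kd far below 20 µM, provided its triphosphate is hydrolyzed and binds several times faster than the next step. This choice matters most. Using 20 µM protein also comfortably exceeds the required four- to fivefold excess.

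4. I will inject diphosphate into matched wells. Equal final fluorescence would support the same product complex.

5. I will time cleavage with quenched samples and phosphate release with a biosensor. If both match the slow phase, either closure or cleavage could be limiting.

6. To order them, I will use ATPγS bearing that label and confirm that it stays essentially intact. A surviving phase supports an earlier change, provided its rate plateaus with protein concentration and it persists with a single-isomer label.

If no diphosphate stays bound, I will include release in the model. A flat trace would not rule out closure.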